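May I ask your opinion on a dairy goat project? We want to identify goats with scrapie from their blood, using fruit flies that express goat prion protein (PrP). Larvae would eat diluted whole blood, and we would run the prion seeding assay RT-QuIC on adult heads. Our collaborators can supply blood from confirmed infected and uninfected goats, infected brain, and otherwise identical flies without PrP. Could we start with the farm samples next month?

Spend the first run on known goats, measuring climbing and survival alongside RT-QuIC. Plasma from sheep with scrapie harms sheep-PrP flies without reliably making them positive in another seeding assay, and infected white-tailed deer blood harms deer-PrP flies whose heads stay RT-QuIC negative. I cannot assume goats match, but if they do, head testing would clear infected animals.

Code the bloods and match their anticoagulant and storage. Add 250 microlitres at 1:100 to third-instar larval food for both lines, including buffer and 1:100 brain controls. Keep adults on clean food at 25 °C. Follow three groups of 15 age-matched, mated females per treatment, scoring (N + top − bottom)/(2N) from total flies and fixed-zone counts at a set time after tapping. Count deaths three times weekly for log-rank analysis, and test heads on day 40.

Fix the assay first if brain fails, infected blood does nothing, uninfected blood harms flies or non-PrP flies sicken. If infected blood seeds, check further donors before accepting RT-QuIC. If it harms only PrP flies without seeding, screen the farm by climbing and survival, confirming positives by tissue immunohistochemistry.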